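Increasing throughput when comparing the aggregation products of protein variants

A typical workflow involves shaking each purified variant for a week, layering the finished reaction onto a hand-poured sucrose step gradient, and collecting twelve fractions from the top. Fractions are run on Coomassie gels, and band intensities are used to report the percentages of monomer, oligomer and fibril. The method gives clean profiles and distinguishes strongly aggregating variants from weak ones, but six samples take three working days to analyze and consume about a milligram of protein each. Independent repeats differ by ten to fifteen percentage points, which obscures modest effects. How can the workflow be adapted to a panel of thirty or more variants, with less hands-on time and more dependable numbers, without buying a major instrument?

Replace the routine gradient with a pelleting assay read in plates, and keep gradients for a few interesting variants. You report three numbers, so three measurements per sample can replace twelve gel lanes.

- Standardize the starting material by removing preformed aggregates with a 100 kDa filter or size exclusion, then matching concentrations. Stray seeds are a common source of scatter.

- Run 100 to 150 µL reactions in triplicate in sealed, low-binding 96-well plates, with one bead per well for consistent agitation. At 1 mg/mL, that uses under half a milligram per variant. Fill edge wells with water, randomize positions and include wild type on every plate.

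- Resuspend and sample the total, then spin the remainder and sample the supernatant. Use 100,000 g for 30 minutes if you have a small-volume rotor. Otherwise, try 20,000 g for an hour, which can leave short fibrils behind.

- Pass some supernatant through a 100 kDa filter plate. The filtrate estimates monomer, supernatant minus filtrate gives oligomer, and total minus supernatant gives insoluble material. Check filter recovery with fresh monomer.

- Measure all three in duplicate by BCA, or with fluorescamine for dilute samples in amine-free buffer. This removes gel staining and densitometry errors.

Expect about a day of analysis for the panel. The weak point is oligomer, often a small difference between larger numbers. If it is below about 10% or is your main interest, run the supernatants by size exclusion on an existing HPLC with an autosampler.

Before scaling up, process one finished reaction six times and compare the spread with six independent reactions. If the reactions account for most of it, add 1% of a common sonicated seed stock, remembering that this tests growth on that template rather than spontaneous nucleation. Sample an earlier time too, since modest rate differences often vanish by day seven.

Finally, validate against gradients using wild type, one strong and one weak variant, loading both the whole reaction and its 100,000 g supernatant. With synuclein, and possibly other proteins, dense oligomers can stay in that supernatant yet reach the same sucrose layer as fibrils, so your old fibril percentages may be too high. If the supernatant gives a bottom band, count it as oligomer once TEM rules out short fibrils. For the panel, report three independent runs relative to each plate's wild type.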